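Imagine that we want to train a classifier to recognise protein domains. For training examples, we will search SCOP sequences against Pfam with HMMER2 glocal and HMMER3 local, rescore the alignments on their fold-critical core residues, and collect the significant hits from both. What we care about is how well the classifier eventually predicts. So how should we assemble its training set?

Your classifier will learn whatever mistakes you feed it, and one cutoff screens those mistakes unevenly. HMMER3's wrong hits look more convincing after rescoring. To pass the same share as HMMER2, it needs a cutoff two to three orders of magnitude stricter.

So first run a few hundred sequences of known superfamily through both pipelines. Call hits outside each superfamily's models wrong, checking the strongest for real relatives. Choose the share of wrong hits you will tolerate, find each program's cutoff for that share, and train only on hits that pass their own program's cutoff.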